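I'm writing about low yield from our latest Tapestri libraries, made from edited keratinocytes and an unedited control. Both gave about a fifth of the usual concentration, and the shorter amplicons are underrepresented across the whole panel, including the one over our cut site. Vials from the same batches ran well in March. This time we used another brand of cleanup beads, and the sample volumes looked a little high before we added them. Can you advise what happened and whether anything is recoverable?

Most likely, the effective bead-to-sample ratio was too low, so shorter amplicons stayed in the supernatant. Extra sample volume dilutes the PEG and salt that drive binding, and another brand can have a different size cutoff. For example, 72 µL of beads gives 0.72x with 100 µL of sample but only 0.60x with 120 µL. The matching loss in your control and the good March runs argue against editing or the cells.

Recovery depends on which cleanup lost the material. If you kept the supernatants, add your original beads to reach about 1.2x in total, counting the bead solution already present. Wash twice with fresh 80% ethanol, elute, and clean again at the protocol ratio to remove primer dimers.

Otherwise, run the leftover purified barcoded product on a Bioanalyzer or TapeStation, ideally beside March material. If the short amplicons are there, the loss came at the final cleanup, and repeating the library PCR with the original beads for purification should restore the libraries. If they are already depleted, extra cycles will raise the concentration but cannot replace the lost molecules.

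In that case, check coverage at the cut site before starting over. If most cells still have some reads there, deeper sequencing may bring them to a usable 10 or more. Use known heterozygous SNPs on short amplicons in the control to judge allele dropout, and compare editing with a bulk measurement, because deletions shorten the amplicon and may have been lost preferentially. If dropout is high or deletions are underrepresented, rerun from fresh vials.

For the next prep, return to the AMPure XP beads the protocol specifies, at room temperature and thoroughly resuspended. Measure each sample with a pipette, make sure no oil has carried over, and scale the beads to the actual aqueous volume. Keep every supernatant until the libraries pass QC. If you must use the new brand, first compare both on a DNA ladder from 0.6x to 1.0x to find the equivalent ratio.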